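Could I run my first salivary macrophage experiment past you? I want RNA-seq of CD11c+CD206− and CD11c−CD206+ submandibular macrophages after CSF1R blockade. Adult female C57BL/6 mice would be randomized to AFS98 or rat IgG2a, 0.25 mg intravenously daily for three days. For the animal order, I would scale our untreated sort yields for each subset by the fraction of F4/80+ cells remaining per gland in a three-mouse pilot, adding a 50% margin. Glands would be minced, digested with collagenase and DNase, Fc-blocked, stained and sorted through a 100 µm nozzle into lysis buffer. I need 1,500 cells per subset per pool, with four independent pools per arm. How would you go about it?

Working backwards from the libraries, we need 1,500 cells of whichever subset is scarcest after treatment. That input is reasonable for low-input RNA-seq, and a 100 µm nozzle with direct collection into lysis buffer suits it. Digestion can induce stress genes, but both arms receive the same handling. Using only females avoids the gland's marked sex differences, and rat IgG2a is the appropriate control for AFS98.

The animal calculation needs a closer look. Scaling by total F4/80+ survival works for a population whose members respond about equally. Here we are separating two subsets precisely because they differ, and their niches, turnover and dependence on CSF1R may differ too, although labs report mixed results on whether blockade depletes them unequally. The total will mostly track the more abundant population, and it can also include eosinophils, which do not need CSF1R. Blockade might additionally shift CD11c or CD206 expression, moving survivors out of our gates.

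As a rough illustration, suppose 40% of F4/80+ cells remain overall, but only 5% of one subset does. We would overestimate that subset's yield eightfold, and a 50% margin would still leave us more than fivefold below the intended yield. If it nearly disappears, pooling more glands could also mean collecting mostly stray events from neighbouring gates. We cannot tell from the total which subset, if either, will behave this way.

I am fairly confident that the total count is an unsafe basis for the order, though the size of the error is unknown. We should make one change: take the three-mouse pilot through the full staining panel and actual sort, recording cells recovered per gland for each subset. We then size the pools from the scarcer treated subset and add your margin. If that implies an impractical number of mice, we report that subset as depleted and restrict the sequencing comparison to the one we can recover.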